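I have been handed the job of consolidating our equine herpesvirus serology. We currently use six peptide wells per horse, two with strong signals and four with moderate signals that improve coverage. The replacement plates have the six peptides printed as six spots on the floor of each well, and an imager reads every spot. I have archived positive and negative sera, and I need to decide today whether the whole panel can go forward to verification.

My first question is whether the moderate peptides will suffer from sharing a well. They could if the peptides were blended into one coating. Interspersed peptides typically give less signal than the best one alone, despite excess antigen, probably because two-armed binding becomes rare. Reports on small blends conflict, so I would have to test such a coating against separate wells with its own cutoff.

These plates give each peptide its own spot, however. An antibody landing there still finds identical peptides all around it, so that penalty should not arise. I will keep all six and do a normal platform transfer.

I will run the archived sera, including low positives, on both formats and subtract each serum's no-peptide background. Because the imager has its own scale, I will set each spot's cutoff from the negative horses. A horse will count as positive if any spot exceeds its cutoff. Finally, I will check that rule's overall specificity and its agreement with our current calls. The whole panel goes forward.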